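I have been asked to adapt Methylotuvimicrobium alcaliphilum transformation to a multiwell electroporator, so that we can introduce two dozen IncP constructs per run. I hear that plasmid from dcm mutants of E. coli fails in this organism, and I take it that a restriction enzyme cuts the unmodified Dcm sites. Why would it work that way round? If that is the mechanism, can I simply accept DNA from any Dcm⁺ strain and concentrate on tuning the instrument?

I should separate the effect from my story about it. A plasmid that gives colonies from Dam⁺ Dcm⁺ TOP10F gives none from GM272, which lacks both methylases, or from C2523, which lacks only Dcm. Lost methylation is the best explanation, and protection against a restriction enzyme is one way the marks might help. But these E. coli strains differ at many other loci, and the failing ones may just make worse DNA. Colony counts don't identify a nuclease, so I can't treat Dcm⁺ as a guarantee.

The practical choice is the same under either explanation, and it comes before tuning. With tens of colonies per microgram at best, a poor DNA source could blank every well and look like an instrument fault.

1. I'll trace the host of every construct and remake them in TOP10F. DH10B ought to serve, though I am inferring that from its markers. I would distrust JM110, INV110 and BL21, the last being naturally Dcm⁻.
2. I'll establish a cuvette reference by washing cells in autoclaved Milli-Q water, adding 1 µg of plasmid, pulsing at 1.8 kV across 1 mm, and recovering for 12 hours.
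3. The host preference may not hold for every construct or strain. Before accepting DNA from a methylation-deficient host, I'll prepare the same plasmid in that host and in TOP10F and electroporate 1 µg of each in parallel, three times. Each round gets a no-DNA control, and all the cells get plated. The host that reliably gives more colonies becomes our source.
4. Only then will I vary the multiwell settings, using one DNA batch and running the cuvette reference alongside.

I'll commission the instrument with a single large TOP10F preparation.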